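Keep a stimulus going, or give it again, and you often get less than you got at first. Take cells stressed by a missing gene. A sudden chemical stress lights up their standard stress markers, but the mild, permanent one may leave those markers looking normal, possibly because feedback has turned the response down.

Or take volunteers who watch an emotional clip before each round of choices. Every clip moves their mood ratings, yet the later ones move their choices much less. We don't know why. In both examples, you can prove that the stimulus is still there without proving that it still has its effect.

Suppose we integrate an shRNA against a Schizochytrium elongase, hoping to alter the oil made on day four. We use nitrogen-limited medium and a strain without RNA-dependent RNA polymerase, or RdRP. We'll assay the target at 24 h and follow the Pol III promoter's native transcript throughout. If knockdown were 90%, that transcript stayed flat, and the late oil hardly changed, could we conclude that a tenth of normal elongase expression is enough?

Notice that we would be checking the stimulus throughout and the response only at the start, although responses commonly dwindle. Our cassette persists like the missing gene's stress, and the flat transcript comforts us like the mood ratings. Neither tells us how much elongase mRNA is present on day four. There could be several times more than we think, and we might abandon a good target believing that we had nearly eliminated it.

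So we couldn't draw that conclusion. In Schizochytrium, knockdown fades during a culture even when the promoter's native transcript is flat. Our analogies don't tell us why, but a plausible reason is that there's no RdRP to amplify silencing. Putting one in improves 96 h knockdown by about 20%. Use that as a rough discount, and our 90% becomes 70–75%, leaving a quarter or more of the transcript. The loss varies among constructs, so measure the elongase mRNA itself at 60 and 96 h, in three independent transformants against the parent. If it has rebounded, repeat the comparison with an added RdRP before judging the target.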